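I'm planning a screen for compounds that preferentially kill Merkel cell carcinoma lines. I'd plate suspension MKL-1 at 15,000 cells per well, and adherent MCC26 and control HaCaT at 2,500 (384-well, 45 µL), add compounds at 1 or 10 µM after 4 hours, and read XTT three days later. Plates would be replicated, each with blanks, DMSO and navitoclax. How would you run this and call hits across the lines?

XTT measures the reduction of a tetrazolium salt to a soluble dye, so the signal reflects cell number multiplied by metabolic activity per cell. Nothing needs washing off, which suits floating MKL-1 clusters. Those cells are small and slow growing, whereas MCC26 and HaCaT are larger and should double a few times in three days, so it makes sense to seed them differently.

I do wonder whether six times as many cells could soak up compound and make MKL-1 look resistant. But 15,000 cells in 45 µL is about 330,000 per mL, an ordinary suspension density. At roughly a picolitre each, they occupy about 0.03% of the well, so they would have to concentrate a compound around a thousandfold to remove much of it. The adherent lines also close much of the gap in biomass as they grow. That is unlikely to overturn strong hits at these doses, so I'd keep your densities.

I'd gently break up the MKL-1 clumps, keep the suspension mixed while dispensing, match DMSO throughout and fill the edge wells with medium. For each line, choose an XTT incubation that keeps the DMSO wells in the linear range. Subtract blanks and express every well as a percentage of its own plate's DMSO mean. Navitoclax will track consistency between runs, although it needn't kill all three lines equally. I'd aim for a Z′ of about 0.5 or better, using blanks as the floor where its killing is incomplete.

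Then compare lines at the same dose. A reasonable starting rule is 50% signal or less in a carcinoma line, with HaCaT at 80% or more, in both replicates. Sort hits into MKL-1 only, MCC26 only and shared, ranking those selective at 1 µM highest. Take the best into full dose-response curves with a cell death readout to distinguish killing from arrest.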